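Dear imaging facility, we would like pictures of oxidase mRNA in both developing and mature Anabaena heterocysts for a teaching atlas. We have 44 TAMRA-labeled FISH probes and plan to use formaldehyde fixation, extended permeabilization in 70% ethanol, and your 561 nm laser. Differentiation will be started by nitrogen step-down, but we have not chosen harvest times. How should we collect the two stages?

Your two stages differ in how much wall a probe must pass through. Anything applied from outside tends to underreport a well-enclosed target. Biochemists meet something similar when a greasy inhibitor looks weak against a transporter in one artificial membrane and potent in another, possibly because it penetrates the first poorly.

For you, the likely obstacle is the heterocyst envelope. If you harvested as soon as the cells looked mature, your atlas could wrongly show them as empty of message.

You might expect older cells to be harder still, but this system has a peculiarity. Labeling is reliable until about 20 hours, disappears at 24, and is back in mature heterocysts at 48. The envelope probably becomes leakier with age.

Please collect developing cells at 8–20 hours, take a sample near 24 to locate the gap, and continue to 48 even if that sample is blank. Add a couple of intermediate harvests, since the onset of recovery is unknown and the timings rest on one strain. Permeabilize for one hour at room temperature, 3–5 hours at 4°C, and another hour at room temperature. We will record pigment and brightfield images too. A late positive with weak pigment and a thick envelope should be captioned as a mature heterocyst, however much its signal resembles a new proheterocyst's.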